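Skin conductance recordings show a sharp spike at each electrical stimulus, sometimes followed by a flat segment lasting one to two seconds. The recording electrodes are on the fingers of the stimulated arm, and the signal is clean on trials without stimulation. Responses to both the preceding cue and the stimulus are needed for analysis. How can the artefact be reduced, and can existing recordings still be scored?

The spike is almost certainly stimulus current reaching the recording electrodes, and the flat segment is probably the amplifier saturating and recovering. Much of your data should be scorable, because skin conductance responses take about one to three seconds to begin.

To reduce the artefact, try these in order:

- Move the recording electrodes to the other hand, which is usually enough. If that hand is needed for responses, use the inner arch of the foot.
- Use an isolated stimulator, keep its two electrodes close together, and twist its leads and route them away from the recording cables.
- Lower the gain and record in DC mode, since high-pass filtering can prolong recovery.
- If it persists, check for a redundant ground from other recording equipment, and ask the manufacturer about blanking the input during the pulse.

Test with a few pulses at your highest intensity while watching the unfiltered signal. A flat segment at the range limit confirms saturation, whereas one at another value may be the device holding or dropping samples.

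For existing recordings, mask the artefact before filtering or downsampling, as both smear the spike.

- Cue responses are usable if they peak before the stimulus. With short cue intervals, use the unstimulated trials, provided you account for responses to an omitted shock.
- Stimulus responses are usable if the signal recovers before the peak, usually three to six seconds after the shock. If the onset is hidden, measure from the level just before the stimulus, and apply that rule to every trial. Don't report latencies for those trials.
- Interpolate brief spikes, but treat trials with a hidden peak or an abrupt baseline shift as missing rather than zero.

Compare losses across conditions, because stronger shocks probably saturate more often. You can estimate scoring bias by applying the same mask to clean responses and rescoring them. In future sessions, leave six to eight seconds between cue and stimulus if the design allows, so the responses separate.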